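How can tissue regenerate with no sign of extra cell division? In zebrafish given a day of gentamicin, sensory hair cells return, yet a DNA replication label supplied afterwards may show nothing unusual. The precursors probably replicated during treatment. A passing event has to be recorded while it lasts.

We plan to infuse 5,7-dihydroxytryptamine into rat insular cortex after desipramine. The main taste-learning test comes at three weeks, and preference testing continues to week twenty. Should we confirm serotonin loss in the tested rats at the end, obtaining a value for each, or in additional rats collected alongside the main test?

The first option leaves months unobserved, during which a disturbed system may return to baseline. Like the delayed label, it could miss the event, here depletion, and discredit a working procedure.

After local infusion, orbitofrontal serotonin can go from roughly 80% depleted at three weeks to normal by about three months. Medial prefrontal recovery is incomplete, so the insular course needs checking. The fish can be labelled early and examined later, but our assay needs the brain itself. Take the second option, although it validates only the procedure.

1. Pilot insular depletion at weeks three and twenty.
2. Size a separate cohort on the early deficit, using 16 × (SD/difference)² + 1 rats per group, plus spares.
3. Give identical infusions, include shams, and collect both groups as taste learning begins.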